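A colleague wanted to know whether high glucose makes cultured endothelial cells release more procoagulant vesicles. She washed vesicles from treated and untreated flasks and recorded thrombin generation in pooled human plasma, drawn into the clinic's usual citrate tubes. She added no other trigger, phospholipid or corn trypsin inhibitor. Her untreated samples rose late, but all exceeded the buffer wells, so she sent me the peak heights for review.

Exceeding the blank does not make a sample measurable. Despite her sensible omissions, tissue factor pathway inhibitor (TFPI) damps weak vesicles, and late curves repeat poorly and often never finish, which inflates their peaks. She should rerun after incubating the plasma with inhibitory anti-human TFPI antibodies for 15 minutes at 37°C, titrating from 100 µg/mL. She should also collect a new pool in citrate tubes chosen for low contact activation, to keep the background down. Because culture vesicles may behave differently, she must verify complete control curves and flat antibody-treated blanks over 90 minutes.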